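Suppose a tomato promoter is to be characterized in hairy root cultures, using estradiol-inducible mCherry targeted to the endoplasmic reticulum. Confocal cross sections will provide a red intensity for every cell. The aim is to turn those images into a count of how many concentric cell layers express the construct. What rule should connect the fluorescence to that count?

A cell's red signal sums background, its own reporter, and any halo from nearby sources. In Arabidopsis roots, one inducible ER-mCherry cassette produces such a halo, which is nuclear and cytoplasmic. In tomato, it needs checking.

Total intensity cannot separate these terms, so thresholding may add layers. Untransformed roots at identical settings define background. Thin sections through dim nuclei then distinguish ER patterns from diffuse glow, without excluding very weak expression.

Therefore, leave diffuse cells unassigned. For the boundary, use clearly induced ER-CFP from the same promoter, counting only clear ER signal above background.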